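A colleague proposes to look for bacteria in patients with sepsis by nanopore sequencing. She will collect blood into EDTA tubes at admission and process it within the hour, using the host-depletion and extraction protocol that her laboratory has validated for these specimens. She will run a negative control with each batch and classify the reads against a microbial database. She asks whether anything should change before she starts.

The blood goes from the EDTA tube to extraction without ever being cultured. Its DNA will be almost entirely human, because even a septic patient usually has very few bacteria among millions of white cells per millilitre.

I would question depletion if she were starting from flagged culture bottles. Microbial DNA is normally the majority in those, so eliminating the host adds some 60% at best, and two depleting kits, MolYsis and QIAamp DNA Microbiome, give dirty extracts and no usable data in at least one laboratory's hands. Untreated broth, the QIAamp BiOstic Bacteremia kit and a software filter for human reads are the default for that material.

That ceiling depends on the organisms having grown first, and it does not apply to her tubes. Without depletion, nearly all her sequencing would go on the patient, and filtering afterwards would leave too few microbial reads. Her protocol is already validated on this specimen type, and the negative control will help her recognise reagent contaminants. She should proceed as written, with depletion included.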